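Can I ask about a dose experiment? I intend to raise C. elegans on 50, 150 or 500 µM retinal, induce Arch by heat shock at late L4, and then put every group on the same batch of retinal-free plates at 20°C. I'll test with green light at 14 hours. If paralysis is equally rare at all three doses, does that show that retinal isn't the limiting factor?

Testing too soon would be the usual objection, but 14 hours falls within Arch's effective window.

Notice instead that you vary a supply during one period, while its user appears in a later one. If the supply decays in between, different starting amounts can all end up below what is needed, and a shortage looks like indifference to dose.

Your three groups would all make Arch after their retinal feeding had ended. A flat result could therefore lead you to rule out the very thing that is missing.

Even at 500 µM, feeding only before induction gives essentially no paralysis. Free retinal probably becomes too scarce within about 6 hours, and Arch takes around 12 to become fully effective. Keep each group on its assigned dose from heat shock until testing, and include a zero-dose group. For any original nonresponders, offer 500 µM for 3 hours and retest, since existing Arch can load in that time.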